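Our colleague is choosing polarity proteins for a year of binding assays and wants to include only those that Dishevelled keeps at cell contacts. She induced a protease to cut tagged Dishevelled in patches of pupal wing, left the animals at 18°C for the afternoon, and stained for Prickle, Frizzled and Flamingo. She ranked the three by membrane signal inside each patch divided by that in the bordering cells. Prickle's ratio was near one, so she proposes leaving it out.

Rebuild the ranking from wings fixed the moment induction finishes. Prickle can come off after cleavage and regain the membrane within an hour at 18°C, so an afternoon's delay may eliminate the very partner she wants. Hourly samples will reveal the return, and a separate asymmetry score will distinguish it from true recovery. Checking null clones would not protect her, because Prickle stays largely junctional there.

The denominator also needs attention. Disruption can pass into distal cells that have no cleavable protein, pulling the ratio toward one. She should read cytoplasmic intensity in identical membrane-free circles, cell by cell on both sides of each patch, then use cells at baseline as the reference and average per wing. Untagged Dishevelled in a cell does not guarantee that it is unaffected.

A partner can also stay in place while becoming less stable. Before rejecting one, she should photobleach it and multiply prebleach intensity by (1 − normalized recovery plateau). Candidates merit binding assays if their early changes exceed heat-only controls, recur with nanobody sequestration, and occur without degradation or general junction damage.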